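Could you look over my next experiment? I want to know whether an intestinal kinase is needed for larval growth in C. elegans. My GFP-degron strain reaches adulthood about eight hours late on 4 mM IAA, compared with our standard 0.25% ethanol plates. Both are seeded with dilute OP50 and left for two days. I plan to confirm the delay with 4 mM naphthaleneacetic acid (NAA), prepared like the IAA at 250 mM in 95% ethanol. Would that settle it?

It would not, because both treatments could be underfeeding your worms. At 4 mM, either free acid in ethanol can support less bacterial growth than NAA's potassium salt, K-NAA, dissolved in water.

Make K-NAA your second auxin. Dissolve it at 250 mM, refrigerate it, and add 4 mL per liter of 50°C agar for 1 mM, or 16 mL for 4 mM.

Correct your control too. Your IAA plates contain 95 × 4 ÷ 250 = 1.52% ethanol, six times your standard. At 1 mM they would contain 0.38%. K-NAA needs only plain controls.

Seed everything identically and inspect the lawns first, since the food effect is only loosely documented. If they differ, give every plate the same amount of concentrated OP50.

Then time development on both K-NAA and IAA, with untagged worms and matched controls alongside. Stay at 1 mM if intestinal GFP disappears. A delay confined to treated, tagged, equally fed animals supports your hypothesis. If only one auxin produces it, report both outcomes, because these compounds sometimes disagree and neither is consistently the better guide.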